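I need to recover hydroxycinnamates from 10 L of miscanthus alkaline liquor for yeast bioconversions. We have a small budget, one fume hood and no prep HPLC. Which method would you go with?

I would precipitate the lignin with acid, capture the hydroxycinnamates on a reusable resin such as Amberlite XAD-16 or Diaion HP-20, and elute with ethanol. This needs little hood space and should give mostly p-coumaric acid with some ferulic acid, usually adequate for yeast work. Try 200 mL first to establish losses and resin capacity.

Bring the liquor slowly to pH 2 to 3 with roughly 3 M sulfuric acid, stirring in the hood and leaving room for foam. Let it settle overnight at room temperature, then decant and filter or centrifuge. Wash the cake two or three times with hot acidified water and pool the liquids. Keep the cake until you have assayed it, because it can hold much of your p-coumaric acid, which ethyl acetate will recover.

Start with about 1 L of resin, prewashed with ethanol and then water. Load at about two bed volumes per hour, watching for breakthrough by TLC or analytical HPLC, and run several cycles if necessary. Wash out salts and sugars with three bed volumes of acidified water, then elute with three to four of 70 to 96% ethanol. Evaporate the ethanol and chill the aqueous concentrate to collect the solids. Recrystallization from aqueous ethanol gives cleaner p-coumaric acid, leaving much of the ferulic acid in the mother liquor.

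For a single batch, or if the resin fouls badly, extract the clarified acidic liquor with ethyl acetate instead. Work in 1 L portions, extracting three times with 300 mL and recycling the solvent on a rotary evaporator. This is cheaper to start, though emulsions make it tedious. It can also carry over other acids, whose salts may inhibit in a concentrated feed. If neutralizing the residue takes well over one equivalent of base per hydroxycinnamate, try extracting near pH 5.5 to leave more of them behind, checking recovery on a small portion first.

If your yeast tolerates the neutralized liquor and a dilute product is acceptable, you may be able to skip purification. Protect the material from light and dose it by measured content, since crude solids include lignin. Begin at 1 to 2 mM beside a pure standard, buffered near pH 6, because these acids become more toxic as pH falls.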